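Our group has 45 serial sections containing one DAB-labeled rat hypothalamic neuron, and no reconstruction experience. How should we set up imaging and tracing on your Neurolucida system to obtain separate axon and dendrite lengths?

I'd trace live in brightfield, keeping all 45 sections in one file and assigning every tree a type: axon, dendrite or unclassified. Neurolucida Explorer then reports their lengths separately. Book a training session and practice on three sections first.

- Survey the slides at 10× or 20×. Confirm section order, find the soma, and note any missing or flipped sections.
- Set Köhler illumination and check calibration and alignment between objectives. Draw outlines at 4× and trace with a 60× or 100× oil objective that can focus through the whole section.
- In the Serial Section Manager, enter the cutting thickness and an interval of one. Measure mounted thickness at several places, since dehydration can shrink depth by half or more.
- Start in the soma section. Draw the section outline, third ventricle, nearby vessels and cell body, then follow each process, focusing continuously and placing points every few micrometers. Mark branch nodes and label cut endings as high or low.
- Align the neighboring section using outlines and vessels, then refine using the cut ends. Continue matching branches, working outward in one direction before returning for the other.

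Dendrites usually taper and may bear spines. Axons are usually thinner, keep a fairly constant caliber between varicosities, and travel farther. In the hypothalamus they often arise from a dendrite, and dendrites can be beaded too, so follow each process to its end before deciding. If an axon leaves a dendrite, trace it as its own tree and mark its origin so it isn't counted as dendrite.

If yours could be a vasopressin magnocellular neuron, keep looking after the first axon. These cells can send several axon-like processes from the soma and proximal dendrites, and calling them dendrites distorts both totals. Count independent origins separately from collaterals, and leave short, finely beaded dendritic offshoots unclassified.

Trace unconnected pieces separately and splice only convincing matches, reporting uncertain length on its own. If a fiber vanishes at a myelinated tract, search along and beyond it, since label can reappear. Save an uncorrected copy, apply Z correction once (cut thickness divided by mounted thickness), and export the totals from Explorer's branched structure analysis.

Allow several days for dendrites and possibly weeks for an extensive axon. If microscope time is scarce, collect tiled stacks at 0.5 µm steps and trace offline.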